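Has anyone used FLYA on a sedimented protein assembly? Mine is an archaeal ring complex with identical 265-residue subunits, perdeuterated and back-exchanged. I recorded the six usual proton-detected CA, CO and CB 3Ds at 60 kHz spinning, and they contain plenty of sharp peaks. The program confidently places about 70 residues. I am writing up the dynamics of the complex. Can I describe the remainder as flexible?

Best answer: Calling the remainder flexible would probably mislabel many rigid residues whose peaks are present but unplaced. Your spectra group carbons solely by amide position. In a subunit this long, shared amide positions and similar carbon shifts permit many competing chains, so the runs disagree.

Count your (H)CANH peaks first. If there are far more than 70, add one complete pair of linking experiments. Given adequate signal in short tests, record 4D (H)COCANH with (H)(CO)CACONH, so that each connection uses a CO and CA known to share a residue. Alternatively, record 3D (H)N(CA)(CO)NH with (H)N(CO)(CA)NH to see the adjacent nitrogens directly. Define the pair in FLYA and rerun it alongside all six existing lists.

You might get about twice as many residues, with little benefit from collecting still more spectra. That rule of thumb comes from limited membrane protein work, so check it by leaving lists out. Afterward, verify and extend the stretches manually. Even truly absent peaks can reflect incomplete back-exchange, so flexibility needs its own evidence.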